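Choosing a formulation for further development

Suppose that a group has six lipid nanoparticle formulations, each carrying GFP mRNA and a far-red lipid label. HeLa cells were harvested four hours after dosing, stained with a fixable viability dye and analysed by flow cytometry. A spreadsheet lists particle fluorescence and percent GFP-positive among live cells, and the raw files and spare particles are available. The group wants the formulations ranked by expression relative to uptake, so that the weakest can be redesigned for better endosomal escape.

A ranking taken straight from the spreadsheet could send a formulation for redesign of its escape properties when its real fault is toxicity. Lipid nanoparticles can rapidly create damaged cells with low forward scatter that hold nearly normal amounts of particle but make almost no protein. An amine-reactive fixable dye may pass about half of them as live. Establish which cells are healthy before calculating any ratio.

First, remove debris and doublets, and compare forward against side scatter for each formulation and for untreated cells. Give any population with lower forward scatter and similar side scatter its own gate.

Second, repeat the dosing and stain unfixed aliquots with 5 µg/mL propidium iodide (PI) and titrated Annexin V in calcium-containing binding buffer. After 15–30 minutes in the dark at room temperature, dilute with binding buffer and acquire without washing. Where colours overlap, use parallel wells given unlabelled particles with non-fluorescent cargo.

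Third, and most importantly, display the particle-positive, GFP-negative events on the scatter plot. Those in the low-scatter, stain-positive population are damaged or dying. Only those in the main, stain-negative population are candidates for poor escape or delay.

Fourth, estimate the distortion. If d is the damaged fraction of singlets and e is the fraction of singlets that the dye removes, damaged cells form h = (d − e)/(1 − e) of the old live gate. For illustration, d = 0.30 and e = 0.15 would make transfection read about 18% below its true value, enough to reorder close competitors.

Finally, rank on healthy cells, listing each population's frequency, absolute count, uptake and expression alongside. Repeat the check at every dose and time that informs the choice.

Evidence for the dye's shortfall is limited to eFluor 450 at 1:2,500 in HeLa cells. Your dye can serve alone if it matches PI/Annexin V on particle-treated cells.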